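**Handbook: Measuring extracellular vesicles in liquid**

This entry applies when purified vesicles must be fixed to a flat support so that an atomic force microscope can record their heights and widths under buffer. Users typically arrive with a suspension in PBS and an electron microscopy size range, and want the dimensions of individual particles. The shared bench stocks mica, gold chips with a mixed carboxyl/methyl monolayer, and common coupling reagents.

The methyl groups on those chips matter, because hydrophobic contact plus direct EDC/NHS anchoring probably pulls membranes flat.

1. Choose mica with poly-L-lysine and glutaraldehyde, which tends to retain more vesicles and preserve more height despite its polycation.
2. Incubate successively with 0.01% poly-L-lysine, 0.2% glutaraldehyde and amine-free sample, allowing 30 minutes each. Rinse with PBS after each to remove unbound material.
3. Check (D²H)^(1/3), from tip-corrected diameter D and height H, against electron microscopy, since supporting evidence is slim. The gold route can halve this size, and no calculation recovers burst or uncaptured vesicles.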